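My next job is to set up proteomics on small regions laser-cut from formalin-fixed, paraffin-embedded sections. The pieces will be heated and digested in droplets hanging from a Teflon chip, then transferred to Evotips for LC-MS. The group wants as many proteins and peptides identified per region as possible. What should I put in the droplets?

My reflex is to add dodecyl maltoside (DDM) against adsorption. In this preparation, though, breast cancer tissue gives the most identifications with none. Even 0.02% lowers the total, and it keeps falling towards 0.2%. So my buffer is plain 25 mM triethylammonium bicarbonate, and I must keep detergent out of the enzyme too.

I'll cover each piece with 13 µL, invert the chip over a 96-well plate chilled to −20 °C, and heat for 40 minutes on a 90 °C block with its lid off. After five minutes' cooling, I'll add 2.5 µL of trypsin/Lys-C at 5–10 ng/µL and let the droplets hang for an hour at 37 °C. Then I'll add 1 µL of 10% formic acid and spin into conditioned Evotips.

Labs don't all get the same result, and our tissue may behave differently. My first batch will therefore include five matched regions without DDM and five with 0.02%, searched separately. Unless it raises the identifications we need by more than the replicate scatter, it stays out.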